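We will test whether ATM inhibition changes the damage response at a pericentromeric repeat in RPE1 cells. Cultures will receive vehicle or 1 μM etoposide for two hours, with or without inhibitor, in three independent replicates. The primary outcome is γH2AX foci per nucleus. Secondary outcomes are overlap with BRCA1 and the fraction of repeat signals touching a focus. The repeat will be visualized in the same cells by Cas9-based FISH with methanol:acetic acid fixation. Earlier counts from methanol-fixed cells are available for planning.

**Preparation.** Immunostaining will be completed before acid exposure. At this mild dose, fixing in acid first would strip out nearly all γH2AX signal and hide any inhibitor effect, whereas a finished stain endures without formaldehyde. After 5 minutes in 100% methanol at −20°C, cells will be washed, blocked in 1% BSA, and given primaries overnight at 4°C and fluorescent secondaries for one hour at room temperature. They will then spend 20 minutes in fresh 1:1 methanol:acetic acid at −20°C, followed by three PBS washes and FISH at 37°C.

**Quantification.** Our earlier counts will guide sample size without any discount, starting near 50 nuclei per group per replicate and adjusting for observed variance. Since contrast and apparent overlap may diminish, thresholds and all biological comparisons will use fully processed samples only.

**Verification.** Published support is narrow, and results vary among laboratories. We will first stain an etoposide series without acid, after acid and before acid. Cells stained before acid must match the acid-free dose response, including after FISH, and H2B must coincide with DNA.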